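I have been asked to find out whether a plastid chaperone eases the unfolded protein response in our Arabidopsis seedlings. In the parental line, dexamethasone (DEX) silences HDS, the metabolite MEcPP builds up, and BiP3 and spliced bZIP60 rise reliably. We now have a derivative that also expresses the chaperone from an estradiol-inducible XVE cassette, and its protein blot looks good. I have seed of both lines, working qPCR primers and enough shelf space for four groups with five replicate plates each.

My first sketch gives the new line vehicle, DEX, estradiol or both. But then every seedling with induced chaperone has also received estradiol, which can itself dampen these MEcPP-triggered markers in Arabidopsis with no XVE construct. Silencing and MEcPP can stay unchanged, so all my checks could pass while I credited the chaperone with the chemical's work.

The parent given both inducers therefore goes into this first run. We already know that DEX induces the markers, so the unstressed groups can wait.

1. I will find the lowest estradiol dose and shortest exposure that reliably induce the chaperone. Treatment will follow germination, since germinating on estradiol can stunt even the parent.
2. All four groups will get DEX and run together, with matched doses and timing. Group 1 is the parent with estradiol's vehicle, group 2 the parent with estradiol, group 3 the chaperone line with vehicle, and group 4 the chaperone line with estradiol.
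3. I will confirm protein induction and comparable HDS silencing.
4. For each plate and marker, I will calculate y = Ct(reference) − Ct(marker), then take the group means, y1 to y4.
5. Estradiol's own effect is y2 − y1, in log2 units. The chaperone's effect is (y4 − y3) − (y2 − y1). I will test that as the genotype × estradiol interaction in a two-way ANOVA and report its confidence interval.
6. I will compare groups 1 and 3 for leaky expression or insertion effects.

A similar fall in both lines would give me no evidence for the chaperone. Evidence on this suppression is thin, and its dose dependence is unknown, so group 2 must tell me its size here. If estradiol nearly erases the response, I will compare independent constitutive overexpressors with the parent instead. Any claim about unstressed plants must wait until I have room for vehicle-only and estradiol-only groups.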